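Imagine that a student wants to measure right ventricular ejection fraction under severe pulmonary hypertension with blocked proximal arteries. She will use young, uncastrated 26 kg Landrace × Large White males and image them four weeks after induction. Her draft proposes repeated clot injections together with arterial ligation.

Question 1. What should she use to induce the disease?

She should use long silk suture by itself. It keeps these pigs' large arteries obstructed, with mean pulmonary pressure near 50 mmHg at her endpoint, making clot and surgery unnecessary.

Question 2. How is it delivered?

She flushes in 15 cm, size 0 strands singly, about 15–30 per session, over three weekly sessions (left, right, left), sparing the right cranial lobe.

Question 3. When should each session end?

She stops when mean pulmonary pressure exceeds 40, 45 and 50 mmHg, successively. If output falls, occlusion becomes complete or mean systemic pressure drops below 60 mmHg first, she stops then.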